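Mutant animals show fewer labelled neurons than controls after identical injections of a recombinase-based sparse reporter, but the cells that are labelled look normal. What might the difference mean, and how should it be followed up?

It may just be injection variability, since sparse labelling is very sensitive to recombinase dose. If it holds across animals, the mutants may have fewer target neurons, or less efficient transduction, promoter activity or recombination. Normal morphology doesn't exclude cell loss, because you may be seeing only survivors.

First, stain existing sections for NeuN and a cell-type marker, and count blind, with the animal as the unit. Then inject littermates from one mix containing a constitutive reporter in a second colour. With Flp-based Supernova AAVs, compare its brightness as well as cell counts, since a modest drop in viral genomes per cell could leave far fewer cells switching on.

Fewer target neurons suggests loss or altered development, which an age series can separate. Normal neuron numbers with less constitutive label points to delivery or expression. If both are normal, suspect the recombinase step and try another driver promoter. Before comparing morphology, confirm it with an independent method such as dye filling.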